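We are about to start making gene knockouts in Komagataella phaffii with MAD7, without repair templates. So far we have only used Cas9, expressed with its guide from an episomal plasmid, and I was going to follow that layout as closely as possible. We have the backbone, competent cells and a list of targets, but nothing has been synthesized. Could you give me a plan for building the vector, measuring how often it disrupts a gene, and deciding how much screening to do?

Keep the episomal layout, but redesign the nuclease gene. The usual Cas9 combination of human codons and an SV40 nuclear localization signal (NLS) tends to give almost no mutants with MAD7 in this yeast. The first two steps matter most.

1. Specify full-length MAD7 lacking its stop codon, then the K. phaffii Set7 NLS in frame, then a stop. Use Set7 alone, because adding it to SV40 is an untested design.
2. Pick the coding sequence as Set7's partner. Ideally, reproduce a validated human-codon version exactly and instruct the supplier to make no changes. A new optimization is a gamble, with editing anywhere from roughly one colony in five to nearly all. If you cannot get a proven version, compare several, or take the developer's E. coli-optimized gene, which should edit around two thirds at an easy target. Do not assume host codons are better. They can reduce transformant numbers and fail with Set7, even where SV40 gives some activity.
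3. Express the nuclease and a ribozyme-flanked guide from the bidirectional HTX1 promoter. Choose the scaffold the developer designates for E. coli, although this has a smaller effect.
4. Target GUT1 first, with an empty-vector transformation in parallel. Test 40–70 randomly chosen colonies for poor growth on glycerol, and confirm several by sequencing. This check is needed because the recommendations derive from a single locus and vector system.
5. If few colonies are edited, question the NLS and coding sequence as well as the guide. If few colonies appear at all, suspect toxicity, though its mechanism is unsettled.
6. Use the edited fraction p to plan screens. The probability of at least one mutant in n colonies is 1 − (1 − p)^n, so five colonies give about 97% when p is 0.5.
7. Try several guides for each real target, since many will fail. Cas9 remains more dependable where licensing and target sites allow it.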